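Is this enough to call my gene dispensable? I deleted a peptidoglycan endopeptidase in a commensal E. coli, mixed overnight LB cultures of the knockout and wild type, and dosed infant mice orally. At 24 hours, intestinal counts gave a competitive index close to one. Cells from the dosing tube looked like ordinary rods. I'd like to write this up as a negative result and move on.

First repeat the competition with both strains harvested in exponential phase, alongside your overnight version at the same viable dose. Some envelope mutants are deformed only while growing, so normal rods in your tube could hide a defect well over tenfold. Cells may pass the harshest gut conditions before dividing again. Calculate (knockout/wild type out)/(knockout/wild type in), plating each inoculum separately, and compare log values. How commonly this happens is unknown, so inspect growing cells too. Meanwhile, report your index as a stationary-phase result and state that exponential inocula were untested.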